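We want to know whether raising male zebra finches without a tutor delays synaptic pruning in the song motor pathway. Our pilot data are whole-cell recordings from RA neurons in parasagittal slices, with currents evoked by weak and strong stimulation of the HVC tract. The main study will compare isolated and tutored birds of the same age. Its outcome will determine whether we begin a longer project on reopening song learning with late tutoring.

Evoked currents arise only from axons that run unbroken from the electrode to the recorded neuron. Although HVC and RA lie similarly far from the midline, their connecting fibers can leave a parasagittal slab. Cut inputs then look like pruned ones, and unequal losses could create or conceal a rearing effect.

**Preparation.** We will bisect each brain and glue the medial faces to a 26° ramp, dorsal edges downhill. From the 300 µm sections, we will select the one richest in RA and incoming fibers.

**Validation.** Support for this angle is anecdotal, so pilot birds from both groups will each supply one flat and one tilted hemisphere. Higher maximal currents with unchanged single-fiber currents will indicate better preservation. Otherwise, we will recheck the direction and try nearby angles before fixing one geometry.

**Analysis.** Single-fiber amplitudes will come from successes at 25–75% failure rates. Each cell's maximum, confirmed by tripling the stimulus, will be divided by its group's mean single-fiber amplitude. We will compare these lower-bound counts across birds, excluding the original flat slices, before deciding on late tutoring.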